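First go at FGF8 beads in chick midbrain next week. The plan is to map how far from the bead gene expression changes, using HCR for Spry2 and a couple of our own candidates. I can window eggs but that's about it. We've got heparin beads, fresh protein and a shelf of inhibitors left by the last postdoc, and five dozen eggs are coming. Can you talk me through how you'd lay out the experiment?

I'd use this batch to compare FGF8 and control beads at one dose and one main time point, and leave the inhibitors until bead placement and HCR are reliable.

- Incubate to about HH10, roughly 36 to 40 hours at 38 degrees. Stagger the eggs over two or three days so that you aren't rushing.
- Allow fifteen eggs for practice, then about twenty for FGF8, fifteen for control beads and ten for unoperated embryos and losses. Expect to lose a fair fraction at first.
- Check that the protein is FGF8b, the more potent isoform. Rinse similarly sized beads in PBS and soak for one to two hours on ice at about 0.1 mg/ml. Soak controls in the same carrier, and use separate tools.
- Inject a little diluted India ink beneath the embryo, open the vitelline membrane, and slit the lateral midbrain with a tungsten needle. Wedge in a briefly rinsed bead, well anterior to the isthmus, which makes its own FGF8 and expresses Spry2.
- Photograph the position, add a few drops of saline with antibiotics, and seal well, since drying kills embryos.
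- Collect at about six hours and fix in 4% paraformaldehyde. If you have spare survivors, leave some for 24 hours to catch slower candidates, though growth and indirect induction will then affect the distance.

Multiplex Spry2 with your candidates, putting the weakest in far red, where autofluorescence is lower. Test the probes on unoperated embryos first, with isthmic Spry2 as your positive control.

Measure intensity outward from the bead surface in confocal stacks at fixed settings, comparing with control beads and the opposite side, which may also receive some FGF8. Aim for five or six good embryos per group. Beads often fall out during processing, so photograph them again before fixing.

If the isthmus stains but nothing appears around the bead, check tissue contact, then raise the concentration. Once it works, freshly prepared SU5402 is the inhibitor I'd try for testing FGF receptor dependence. That matters most if your range rests on faint distant changes, which could be nonspecific. Give it to both FGF8 and control bead embryos, since blocking endogenous FGF shifts the baseline, and check that Spry2 induction beside the bead is gone. Then count only distances where the difference between FGF8 and control beads is larger without the inhibitor than with it.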